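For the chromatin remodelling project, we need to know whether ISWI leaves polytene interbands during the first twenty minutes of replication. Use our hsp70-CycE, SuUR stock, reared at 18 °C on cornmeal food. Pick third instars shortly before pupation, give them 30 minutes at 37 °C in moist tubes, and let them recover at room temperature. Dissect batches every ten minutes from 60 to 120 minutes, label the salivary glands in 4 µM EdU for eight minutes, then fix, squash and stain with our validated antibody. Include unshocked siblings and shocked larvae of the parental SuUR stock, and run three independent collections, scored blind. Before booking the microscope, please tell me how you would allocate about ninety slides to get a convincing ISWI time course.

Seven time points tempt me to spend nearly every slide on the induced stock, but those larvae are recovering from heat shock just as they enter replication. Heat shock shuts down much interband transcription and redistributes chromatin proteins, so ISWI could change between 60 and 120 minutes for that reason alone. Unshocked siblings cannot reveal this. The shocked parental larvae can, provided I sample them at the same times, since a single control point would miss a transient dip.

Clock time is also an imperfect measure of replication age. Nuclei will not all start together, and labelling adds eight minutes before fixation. Could the induction itself widen that spread? The pulse that switches on Cyclin E also blocks much other transcription, so uneven recovery might stagger entry. Reasoning stops at that suspicion, and the size of the effect and its remedy are experimental findings, with only modest support so far. After 37 °C, entry tends to be late and scattered, leaving few very early nuclei to classify. After 35 °C, it tends to fall within about twenty minutes, starting near 70 minutes.

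I will therefore use 30 minutes at 35 °C for both stocks. Eighteen slides go to a pilot, with three induced every ten minutes from 60 to 100 and three unshocked. I will look for mostly early patterns, with bright interbands and unlabelled compact bands, because complete labelling alone does not show synchrony. If the timing holds, each collection gets four induced and three shocked parental slides at each of 70, 80 and 90 minutes, plus three unshocked. That makes ninety, and I will book once the pilot is read.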